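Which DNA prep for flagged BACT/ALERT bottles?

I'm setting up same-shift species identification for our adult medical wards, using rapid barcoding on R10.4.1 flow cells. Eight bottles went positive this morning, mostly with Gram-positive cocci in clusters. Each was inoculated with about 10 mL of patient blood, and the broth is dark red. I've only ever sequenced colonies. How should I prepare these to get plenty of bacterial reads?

Extract the broth as it is. Despite the colour, incubation has usually made most of its DNA bacterial. Stripping out human cells buys only around 1.6 times more microbial sequence, and may leave dirty DNA that ruins the flow cell, though some labs manage it.

Take 1–1.5 mL straight into an inhibitor-removing kit such as QIAamp BiOstic Bacteremia. If A260/230 reads below 2.2, do a 1.8× AMPure XP cleanup, recheck, and leave out anything still low. Filter human reads afterwards in software, and watch pore survival on your first run.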